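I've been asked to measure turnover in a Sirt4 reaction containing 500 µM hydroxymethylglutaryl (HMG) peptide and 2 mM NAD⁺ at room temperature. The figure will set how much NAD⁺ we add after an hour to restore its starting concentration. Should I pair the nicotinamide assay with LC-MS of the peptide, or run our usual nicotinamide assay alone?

Nicotinamide pools the output of more than one process, which makes me pause. A pooled signal misleads when it is credited to a single contributor, as when dye in a virus-like particle preparation is credited to those particles although stray vesicles hold most of it.

Something similar should happen in my tube. HMG peptide makes Sirt4 hydrolyse NAD⁺ without deacylation, unseen by a no-peptide blank. Only about 40% of the nicotinamide represents product, against nearly all with acetyl peptide.

But I'm not estimating product. I need the NAD⁺ spent, and either route spends one NAD⁺ per nicotinamide. Knowing the split couldn't change the top-up.

I'll run the nicotinamide assay alone and replace NAD⁺ mole for mole with the total released.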